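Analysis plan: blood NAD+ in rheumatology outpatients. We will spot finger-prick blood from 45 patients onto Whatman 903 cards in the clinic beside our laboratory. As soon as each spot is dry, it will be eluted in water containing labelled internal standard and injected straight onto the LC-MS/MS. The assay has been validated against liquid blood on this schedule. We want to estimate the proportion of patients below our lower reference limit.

A hasty report can call a deficient patient normal when water eluates from untreated cards have been stored. Even in a freezer, their NAD+ can roughly double over weeks, probably through surviving enzymes. Our eluates are injected as soon as they are made, so that problem does not arise, and the cards spend no time in storage either.

We will therefore read concentrations from the calibration curve as usual and accept normal results as normal. We will divide the number below the limit by the number tested and report that proportion with its 95% confidence interval.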